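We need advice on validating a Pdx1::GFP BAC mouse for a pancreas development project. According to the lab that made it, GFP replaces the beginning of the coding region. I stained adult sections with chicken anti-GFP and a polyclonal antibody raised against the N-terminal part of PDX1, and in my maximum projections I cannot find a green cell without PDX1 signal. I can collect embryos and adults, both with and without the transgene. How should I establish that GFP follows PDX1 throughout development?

First find out whether your PDX1 antibody detects the reporter. Constructs described as replacements sometimes retain the first native codons, and a couple of dozen residues can be enough for binding. Every green cell would then stain, including cells where GFP does not belong. Nobody knows how common this is, so test your own line.

1. Stain carriers and noncarriers together and inspect single confocal planes, because projections blur compartments. PDX1 should be mostly nuclear. Cytoplasmic signal that copies GFP only in carriers is a warning. Raise the gain too, since bright reporter staining can make you overlook dim native cells and overestimate coverage.

2. Amplify genomic DNA with one primer in the Pdx1 5′ untranslated region and another in GFP. Sequence the product, translate it, and compare any retained residues with the immunogen.

3. If you find a fusion, express it in cells lacking PDX1 and apply your antibody. Include plain GFP to check bleed-through, and omit anti-GFP from one sample to check secondary cross-reactivity. Staining specific to the fusion means your overlap cannot establish fidelity.

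4. In that case, use insulin as an independent marker. Stain for insulin and PDX1 in noncarriers, and for insulin and GFP in age-matched carriers.

5. In each group, divide double-positive cells by all PDX1-positive or GFP-positive cells to get composition. Divide them by all insulin-positive cells to get coverage. Compare both fractions in embryos and adults. PDX1 shifts from broad progenitor expression toward beta cells, and a faithful reporter should follow that shift.

Matching fractions show agreement between populations. To claim agreement in individual cells, use an antibody against a part of PDX1 missing from the fusion, or an in situ probe against RNA missing from the transgene transcript.

If the reporter carries none of the epitopes and staining matches the noncarriers, your original co-staining approach is fine.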